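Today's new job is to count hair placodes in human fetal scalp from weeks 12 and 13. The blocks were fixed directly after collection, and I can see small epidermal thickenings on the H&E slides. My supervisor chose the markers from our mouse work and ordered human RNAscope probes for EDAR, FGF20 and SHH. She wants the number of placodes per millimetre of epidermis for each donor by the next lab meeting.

Does borrowing markers from the mouse matter here? It would if the count relied on DKK4, which is bright in mouse placodes but stays at background in uncultured human fetal skin. I would then need another way to find placodes, plus WNT-stimulated explants to show that the probe worked. But my probes are EDAR, FGF20 and SHH, and all three mark human placodes well. Scalp of this age should have placodes too, so I can proceed with routine staining.

I'll cut sections perpendicular to the surface, spaced widely enough to avoid counting the same structure twice. Each run will include the normal housekeeping and negative control probes. I'll define a placode as a focal epidermal thickening with marker signal above that of the neighbouring epidermis, and fix that rule before scoring. Then I'll divide each donor's total by the length of epidermis examined.

If obvious thickenings fail to stain, I'll check RNA quality and pretreatment, as with any failed slide. Otherwise I can report the counts as they stand, with no culture experiment.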